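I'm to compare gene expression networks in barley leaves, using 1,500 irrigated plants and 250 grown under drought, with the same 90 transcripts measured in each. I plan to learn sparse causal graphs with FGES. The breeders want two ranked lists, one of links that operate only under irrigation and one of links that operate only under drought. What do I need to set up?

Above all, I need to choose the resampling separately for each list. My instinct is to trim the irrigated set to 250 throughout, but for links exclusive to the bigger set, trimming at best equals full-size bootstrapping on area under the ROC curve (AUROC).

For the irrigation list, I'll repeatedly draw 1,500 and 250 plants with replacement from their respective groups, fit a graph to each draw, and rank links by irrigated frequency minus drought frequency. Many leaders could still be false, including faint shared links that 250 plants can't reveal.

For the drought list, I'll take the drought bootstrap frequency and subtract the frequency across repeated draws of 250 irrigated plants without replacement. Trimming ties or wins on AUROC in this direction, though precision-recall sometimes suffers.

That pattern holds for sparse linear Gaussian networks and biomedical data with planted differences. Real watering treatments might behave otherwise, so I'll try both schemes on barley-like simulations at 1,500 and 250. Unless one wins or ties for both lists, each list gets its own scheme.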